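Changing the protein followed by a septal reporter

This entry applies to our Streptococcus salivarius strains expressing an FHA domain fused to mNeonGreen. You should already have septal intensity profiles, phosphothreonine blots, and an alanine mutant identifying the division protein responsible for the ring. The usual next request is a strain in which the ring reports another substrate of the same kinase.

Rings form when whole phosphoproteins capture the reporter, so exchanging motifs, including pThr+3, may neither end old recruitment nor create any.

1. Model both complete phosphorylated substrates with the domain, because distinguishing contacts may lie outside the peptide.
2. Mutate such contacts on the substrate, the reporter and both, then reimage, because predictions need testing from each side.
3. Check phosphorylation, reporter levels and aggregation, since each can explain dimming.
4. Compare domains with different preferences, because a shared target suggests an unusually abundant or accessible phosphosite.

Promise no switch, as no route is established.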